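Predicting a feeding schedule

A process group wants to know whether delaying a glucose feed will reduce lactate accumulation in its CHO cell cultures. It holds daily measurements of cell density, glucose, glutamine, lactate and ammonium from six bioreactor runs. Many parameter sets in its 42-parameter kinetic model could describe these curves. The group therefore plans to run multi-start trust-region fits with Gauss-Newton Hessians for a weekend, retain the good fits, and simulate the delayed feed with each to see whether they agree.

The forecast depends on how many starts reach a good fit. If only a few do, their agreement may conceal equally good parameter sets that predict something else.

The first decision is therefore how to compute steps. An exact solution of the full trust-region subproblem is tempting, because it costs little next to integration. Yet it usually produces fewer successes per gradient evaluation than a solution restricted to the gradient–Newton plane. The probable cause is that the exact step responds more fully to errors in the approximate Hessian.

Set finite, biologically credible bounds, since loose ones tend to cost successes. Then, for gradient g, approximation B and radius Δ, proceed as follows.

1. Record in v each parameter's distance to the bound toward which −g points. Build D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).
2. Find −H⁺ĝ through SVD-based least squares. Should H be indefinite beyond roundoff, use the eigenvector with the most negative eigenvalue instead.
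3. Construct an orthonormal basis Q from that vector and ĝ, keeping one column if they are parallel.
4. Solve exactly for the q minimizing ĝᵀQq + ½qᵀQᵀHQq under ‖q‖ ≤ Δ, and propose DQq.
5. When the proposal leaves the bounds, compare truncation, a constrained gradient step and reflection, repeated if necessary. Choose the greatest predicted decrease, and refuse any predicted increase.

The advantage has not appeared in every laboratory, so precede the weekend with a small run of both solvers from common starts. Define success as finishing within two negative log-likelihood units of the best fit from either. Examine successes both in total and per gradient evaluation, and adopt the exact solver if it is plainly better.

Finally, simulate both feeding schedules with every successful fit. Disagreement about the lactate change means the data leave the question open. Agreement is encouraging, although the spread among optimized fits is not a confidence interval.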